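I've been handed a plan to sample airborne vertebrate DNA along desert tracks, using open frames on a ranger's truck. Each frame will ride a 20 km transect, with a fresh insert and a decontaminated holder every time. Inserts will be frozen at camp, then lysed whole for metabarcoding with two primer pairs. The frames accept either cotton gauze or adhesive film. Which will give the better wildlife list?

Carry-over between transects is the obvious objection, but fresh inserts and cleaned holders deal with it. I'm more interested in the fact that the trapping surface gets soaked along with the dust. Whenever that happens, the surface has a chance to affect the measurement, and the best trap may produce the least readable sample.

The film would bring glue into my lysis tube. Its close relative, the adhesive PCR plate seal, gives a clutter of off-target bands when used as a stationary air collector. The reason is unknown, and the bands persist through different kits, primers, lysis times and inhibitor clean-up. I can only suspect that our film would do likewise, but if so, I could finish the circuit with a freezer full of samples that won't amplify cleanly.

Greasing the gauze isn't an obvious escape either. Hung from branches, paraffin gauze gives at best about half the taxa of dry cotton extracted with DNeasy Blood & Tissue, probably in part through interference, though size and mount may contribute. With other kits, most of cotton's advantage goes.

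My provisional choice is therefore dry sterile cotton with DNeasy, an hour's lysis and no bead beating. Desert air at driving speed is a long way from a wetland branch, so I'll first carry equal-sized cotton and film inserts together on a few runs, allocating each at random to DNeasy or a second kit. I'll run gels, sequence the clean products, and commit according to wild taxa per insert.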